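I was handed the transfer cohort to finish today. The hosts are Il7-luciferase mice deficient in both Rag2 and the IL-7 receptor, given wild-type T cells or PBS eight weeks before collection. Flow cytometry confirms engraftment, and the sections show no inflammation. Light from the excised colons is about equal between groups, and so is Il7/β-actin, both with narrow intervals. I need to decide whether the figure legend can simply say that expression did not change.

Could tissue size be misleading me? That happens in receptor-competent hosts, where T cells consume IL-7, shrink the overgrown epithelium and apparently relieve Il7 repression. Light then falls while Il7/β-actin can rise, since normalization largely cancels cell loss. Reports are mixed, so I would check that directly in such mice.

But these hosts lack the receptor. They have no IL-7-driven overgrowth to reverse and no receptor-dependent repression to lift. I'll take both readings at face value, give the usual fold changes with intervals, and write that expression did not detectably change.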